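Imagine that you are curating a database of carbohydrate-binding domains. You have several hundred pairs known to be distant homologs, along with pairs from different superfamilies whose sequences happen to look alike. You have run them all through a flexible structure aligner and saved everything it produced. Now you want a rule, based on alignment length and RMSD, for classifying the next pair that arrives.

Most of you would plot the printed RMSD against length and draw a boundary. After all, bending forgives the distortions that relatives accumulate. But whom else does it forgive? Unrelated proteins also contain strands and hairpins. Let those move separately and your decoys fit nicely too. You can charge for every bend, and the program will still buy the ones that hide the biggest disagreements.

So let the aligner tell you which residue goes with which, and then return to the original coordinates. Center the two sets of matched alpha carbons, find the single rotation that fits them best, and take the RMSD over every pair. Switch off automatic pruning. Now a wrong arrangement costs something.

Plot that against the length N, and draw your line, RMSD − mN = c. Choose m and c to keep, say, ninety percent of homologs below it with as many decoys as possible above. Test it on fresh superfamilies.

I have two cautions. Real relatives with big hinge motions can fail, and nothing here guarantees rejection of strangers sharing a fold.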